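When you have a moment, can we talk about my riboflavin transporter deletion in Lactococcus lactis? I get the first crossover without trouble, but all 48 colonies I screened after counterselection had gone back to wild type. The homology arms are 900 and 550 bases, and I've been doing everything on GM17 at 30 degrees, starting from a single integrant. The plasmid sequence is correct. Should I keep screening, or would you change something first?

I'd add riboflavin and start from new integrants before screening more. Unequal arms favor reversion, but 900 versus 550 bases shouldn't by itself give 48 out of 48, so the deletion is probably being selected against.

1. The likeliest cause is riboflavin starvation. Many L. lactis strains make their own, but some have a defective rib operon and depend on uptake, and even a modest growth defect lets revertants take over. Check your strain's ribGBAH genes and test growth over a few transfers in defined medium without riboflavin. Meanwhile, add about 50 to 100 µM riboflavin to the outgrowth broth and counterselection plates, since high concentrations can get in without the transporter. Filter sterilize it and keep the media dark, because illuminated riboflavin generates toxic products.

2. Your single integrant may be biased or incorrect. It probably entered through the 900 base arm and tends to leave the same way. Check both junctions by PCR in 10 to 20 integrants and take three or four forward, favoring those that entered through the short arm, as excision through the long arm then gives the deletion. If none did, extend the short arm to match.

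3. The deletion might disturb a neighboring gene. Check for overlapping genes, promoters and ribosome binding sites, and if necessary redesign it in frame, retaining about ten codons at each end.

For the next round, resolve each integrant with and without added riboflavin, keeping passages to a minimum. Run PCR on the cultures before plating, with primers outside both arms. A deletion band only with riboflavin points to starvation, while a band only from certain integrants points to crossover bias. Plate the positive cultures, allow two or three days, and deliberately pick the small, late colonies. Pools of eight make screening 96 easy.

If you still get only wild type, repeat with the transporter supplied on a plasmid. Recovering deletions only then is good evidence that it is essential under your conditions, and an inducible copy or CRISPRi would be the way forward.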